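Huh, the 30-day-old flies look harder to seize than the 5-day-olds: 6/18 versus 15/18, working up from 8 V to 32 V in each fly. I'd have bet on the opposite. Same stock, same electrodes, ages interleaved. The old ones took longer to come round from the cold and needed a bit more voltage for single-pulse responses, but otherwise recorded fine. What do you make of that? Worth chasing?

It's worth one clean experiment, but I wouldn't call it an age effect on threshold yet. I'd consider three things first:

1. The ramp may be protecting the old flies. Subthreshold trains seem able to suppress later seizures, even five minutes apart, so a fly that never seizes needn't have a threshold above 32 V. Whether this changes with age needs testing.
2. The old flies may still be recovering from the cold. Mount by aspiration without anesthesia, or allow 30 to 60 minutes after they come round.
3. They may be getting less effective stimulation, given their higher single-pulse thresholds. Check whether those thresholds predict failure within each age.

Look first at where the six old flies seized. If they all went early, with none at the upper steps, suspect the ramp.

Then skip the cold and randomize fresh flies of each age to your full ramp or one starting well above the usual seizure voltage, say 24 to 32 V. Use about 20 per group, enough for large effects only. Match time mounted, confirm giant fiber responses before and afterward, and compare the fractions seizing. If old flies seize with the high start but resist the full ramp, that points to stimulus history. If both now work, it was probably the cold.

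If they resist both, build voltage curves with one train per fly, extending above 32 V. A shift that survives accounting for single-pulse threshold, and repeats in an independently aged cohort, is worth chasing.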